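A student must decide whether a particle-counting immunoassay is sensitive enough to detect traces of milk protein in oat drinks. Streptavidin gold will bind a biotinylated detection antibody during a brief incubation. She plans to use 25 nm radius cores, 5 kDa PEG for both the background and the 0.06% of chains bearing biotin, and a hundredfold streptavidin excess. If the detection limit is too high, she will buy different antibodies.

Question 1. Why might she replace perfectly good antibodies?

Her detection limit depends on how many particles bind in the time allowed. Gold prepared this way captures biotinylated targets at around a tenth of the rate achieved with a shorter background, even with that much streptavidin. She could blame the antibodies for signal lost by the label.

Question 2. How should she make the label?

She should combine 3 kDa background thiol-PEG with 5 kDa biotin thiol-PEG in a 1575:1 molar ratio, add the coated gold slowly to stirred streptavidin at 170 nM, and wash. If she cannot change the lengths, loading at 1.7 μM restores most of the activity.

Question 3. What must she check before judging the antibodies?

She needs to see strong capture on a biotin surface after subtracting a blocked control, since diameter does not reveal activity. She should also check that the coat resists fouling in blank oat drink. Once the label passes both checks, she should measure the detection limit and base the purchase on that figure.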